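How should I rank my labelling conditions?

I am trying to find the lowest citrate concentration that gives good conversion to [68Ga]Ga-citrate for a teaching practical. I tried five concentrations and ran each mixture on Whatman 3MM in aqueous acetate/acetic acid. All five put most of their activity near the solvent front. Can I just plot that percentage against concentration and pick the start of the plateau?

That plateau could mislead you. On paper in aqueous acetate, unreacted gallium can split, with some near Rf 0.2 and some under the product at 0.95, so poor conversions look better.

Repeat on iTLC-SG in your buffer, expecting free gallium at 0.1 and product at 0.9. People's results differ, so first confirm that eluate without citrate stays entirely near the origin. Then plot the percentage of counts beyond Rf 0.5, corrected for background and decay. Check each mixture for colloid too, which stays at the origin on iTLC-SG in acid-citrate-dextrose.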